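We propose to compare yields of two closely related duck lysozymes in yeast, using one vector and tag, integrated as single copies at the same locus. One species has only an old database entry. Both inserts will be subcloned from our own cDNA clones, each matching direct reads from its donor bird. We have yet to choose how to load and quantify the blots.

Review: Gene dosage is the customary worry, and single-copy integration removes it. The lone old entry recalls RefSeq's rhesus lymphocryptovirus glycoprotein H, where a probable in-frame assembly error near residue 614 costs a cysteine and much of the expression, mimicking a species difference.

That problem requires a construct copied from the faulty record. Your inserts come from the birds and agree with their donors, so nothing in the old entry can reach them.

Use the standard approach. Grow three independent transformants of each, load samples matched for culture density in a twofold dilution series, and compare unsaturated tag signals.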